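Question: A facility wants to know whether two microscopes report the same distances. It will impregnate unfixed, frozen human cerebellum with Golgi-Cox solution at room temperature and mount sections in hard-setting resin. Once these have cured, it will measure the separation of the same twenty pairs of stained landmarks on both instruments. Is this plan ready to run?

Model answer: Shrinkage between readings is the usual objection, but the resin will already have hardened.

The lengthy incubation of unstabilised material is more interesting, since specimens that keep reacting lose their original features. Platelets in citrated blood, for example, clump on a mixer and are undercounted. Thawed brain similarly changes, digesting itself in warm stain, so that it shows about a quarter as many neurons as it would on ice.

That loss misleads only when the answer depends on how faithfully the slide represents the living brain. Here both microscopes view identical landmarks after all decay has ended, so it cannot create a disagreement between them. The plan is ready. Stain at room temperature, choose crisp landmarks, and compare the paired distances.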